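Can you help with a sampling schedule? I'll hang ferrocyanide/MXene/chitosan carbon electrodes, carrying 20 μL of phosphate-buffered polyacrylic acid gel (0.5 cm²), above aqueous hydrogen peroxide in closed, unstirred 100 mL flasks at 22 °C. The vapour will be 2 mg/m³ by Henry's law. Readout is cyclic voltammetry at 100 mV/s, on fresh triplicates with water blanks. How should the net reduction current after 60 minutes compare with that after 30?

The gel collects peroxide, which oxidises ferrocyanide, and the sweep measures the accumulated ferricyanide. In still air, delivery is limited by diffusion from the solution, which replenishes the headspace and establishes a steady flux within minutes.

Could just 20 μL saturate within an hour? Peroxide's Henry constant is roughly 10⁵ M/atm, so your vapour, about 1.4 ppm, would equilibrate with the gel at around 0.15 M, or 3 μmol. Diffusion to a 0.5 cm² patch should clear roughly 0.1–0.3 mL of air per second, delivering about 20–60 nmol in an hour. That is only 1–2% of the equilibrium capacity, and reaction with ferrocyanide lowers the free peroxide further. The gel therefore remains an effective sink throughout.

With ferrocyanide in excess, expect the blank-subtracted reduction current at 60 minutes to be about twice that at 30. Both times are sensible sampling points. Hang the electrodes at the same height so that they share a diffusion distance, and pair each time with its own water blank.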